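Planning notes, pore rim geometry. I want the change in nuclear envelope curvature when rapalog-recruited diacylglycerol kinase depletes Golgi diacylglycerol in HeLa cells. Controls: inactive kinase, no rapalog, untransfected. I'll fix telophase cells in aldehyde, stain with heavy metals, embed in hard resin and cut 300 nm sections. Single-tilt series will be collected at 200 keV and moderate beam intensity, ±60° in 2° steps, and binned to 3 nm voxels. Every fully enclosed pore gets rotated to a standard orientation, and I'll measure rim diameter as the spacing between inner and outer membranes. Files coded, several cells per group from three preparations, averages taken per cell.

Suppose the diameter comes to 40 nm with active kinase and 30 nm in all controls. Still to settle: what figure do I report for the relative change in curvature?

I treat the rim as a semicircle joining the two membranes, so its curvature is 2 divided by the spacing. Any shrinkage factor shared by the groups cancels in the ratio.

Would it really be shared? The beam thins resin sections, perhaps by roughly 20–30%, with much less lateral change. Spacing measured along the beam therefore shrinks more, and rotating the pore afterwards does not undo that. But to turn 40 nm into 30 nm, nearly all control pores would have to be measured along the beam and nearly all active-kinase pores across it. I see no reason for that segregation across several cells, three preparations and three agreeing controls. The missing wedge also makes membranes clearest when seen edge-on, so measurable spacings tend to lie near the section plane, where shrinkage is least. I expect some scatter and little group bias.

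The 3 nm voxels limit individual measurements, but a 10 nm difference between means is comfortably measurable.

I would report a 25% decrease in rim curvature with active kinase, since 30/40 is 0.75. That is about 0.067 to 0.050 nm⁻¹ in the embedded sections, for the cross-sectional curvature of the rim. The 33% figure describes the increase in diameter.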